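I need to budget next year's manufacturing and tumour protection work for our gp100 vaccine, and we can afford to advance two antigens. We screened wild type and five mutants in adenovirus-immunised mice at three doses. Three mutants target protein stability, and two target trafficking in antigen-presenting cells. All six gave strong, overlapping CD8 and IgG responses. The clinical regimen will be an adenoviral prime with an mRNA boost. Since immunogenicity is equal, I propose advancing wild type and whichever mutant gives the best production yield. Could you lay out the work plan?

Antigens of different quality can look identical in mice when a potent adenovirus delivers them. Lowering the dose may not separate them, possibly because it reduces the number of producing cells while output per cell stays high. Choosing on yield now could therefore discard your best antigen for the mRNA boost. The supporting evidence is slim and the size of any hidden gain is unknown, so budget for ranking them before you book manufacturing.

1. Prepare all six as mRNA in lipid nanoparticles. This weaker-format comparison is the most important expense. Using 5 µg of protein in squalene emulsion would suit an antibody-only question, but you also need CD8 data.
2. Pilot wild type from a starting dose of 1.5 µg, injected intramuscularly as prime and boost. Choose a dose whose responses clear background yet remain well under adenoviral levels.
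3. Provisionally allow ten mice per group, then apply n ≈ 16(s/log10 F)². Here s is the standard deviation of log10 responses and F is the fold difference worth detecting. If s is 0.3 and F is 2, you need about 16, and more after allowing for five comparisons.
4. Immunise the groups together and measure responses to wild-type gp100. Report each mutant's ratio to wild type with its confidence interval, keeping platforms separate.
5. Test the two trafficking mutants and wild type by transducing human monocyte-derived dendritic cells, paired within about six donors. Read surface antigen and viability after 48 hours, plus autologous T cell expansion if practical. Mice can miss an effect specific to human cells.
6. Shortlist mutants that reproducibly win a sensitive comparison and lose nothing in adenovirus. Release those for which the sensitive tests also exclude a worthwhile gain. Verify folding with conformation-specific antibodies, and let yield settle any remaining ties.
7. Compare the leader with wild type for tumour protection using your actual prime and boost regimen, since an advantage at low mRNA doses does not guarantee one there.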